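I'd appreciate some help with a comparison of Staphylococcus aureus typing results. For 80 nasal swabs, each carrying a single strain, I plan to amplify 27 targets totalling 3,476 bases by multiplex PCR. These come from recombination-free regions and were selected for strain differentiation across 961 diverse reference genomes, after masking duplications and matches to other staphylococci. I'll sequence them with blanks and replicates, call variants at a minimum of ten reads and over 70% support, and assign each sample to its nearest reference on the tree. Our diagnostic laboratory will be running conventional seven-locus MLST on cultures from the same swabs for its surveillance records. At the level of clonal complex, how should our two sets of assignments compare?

Let's imagine that the blanks are clean and the replicates agree, yet our clonal complexes disagree with the diagnostic laboratory's. Replicates would faithfully repeat any error in the step from sequence to lineage, so we look there first.

Could the two methods be reading different ancestries? MLST samples seven housekeeping fragments, roughly 3,200 bases, and we sample a similar amount at 27 other positions. In a freely recombining species those could tell different stories. But S. aureus is largely clonal, and its major complexes are separated by deep branches. Large chromosomal replacements do occur, as in ST239, which has a CC8 backbone and a CC30-derived segment. Those involve a few recognisable lineages, though, and our targets avoid recombining regions. They might explain an odd sample, but hardly a general mismatch.

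Next, nearest-reference assignment always returns an answer, even when the true lineage is missing or few targets have amplified. For that to matter broadly, many swabs would need to hold unrepresented lineages or very little DNA. Human nasal carriage is dominated by familiar complexes, which 961 diverse genomes should cover well. At roughly 0.5 to 1% divergence between complexes, we expect a few tens of differences across our targets, so losing several amplicons still leaves plenty of signal. A very sparse swab should show itself through poor coverage, and we can leave it unassigned.

Finally, we read the swab while the laboratory reads a culture. With one strain per swab, both see the same organism, and masking plus the 70% threshold leaves little room for other staphylococci to redirect an assignment.

So we should expect the same clonal complex for all or nearly all samples typed by both methods, provided we label our references using the same MLST complex definitions. A few low-load swabs may go untyped, and exact sequence types may differ within a complex, but the comparison is sound as planned.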